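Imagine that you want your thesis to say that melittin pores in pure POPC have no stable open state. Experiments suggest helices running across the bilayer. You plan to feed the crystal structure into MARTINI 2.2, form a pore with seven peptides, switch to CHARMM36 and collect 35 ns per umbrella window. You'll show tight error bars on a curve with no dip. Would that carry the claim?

It wouldn't, because short windows remember their starting structures, and your secondary structure assignment sets those. Here the crystal's kink gives no metastable pore, whereas a continuous helix gives one and nucleates about 25 kJ/mol more cheaply. Both curves look converged! With spanning helices indicated, take the helix as your default, though cheaper needn't mean correct. Labs differ in what they find, so check: prepare both identically, three independent replicas apiece, and calculate both curves. If they match within replica error, use the helix. If not, report both as preparation-dependent.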